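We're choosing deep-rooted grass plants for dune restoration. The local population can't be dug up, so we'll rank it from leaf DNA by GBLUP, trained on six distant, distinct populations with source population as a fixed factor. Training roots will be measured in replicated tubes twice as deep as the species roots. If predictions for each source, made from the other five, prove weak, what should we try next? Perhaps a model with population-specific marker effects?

Roots hitting the bottom would be most people's first suspect, but your tubes rule that out.

I'd look instead at asking a model to generalize across populations while denying it the contrasts among them. A fixed factor absorbs those contrasts, and probably with them some evidence about which alleles matter in the next population.

If your deep-rooted sources are enriched for alleles that also vary on the dunes, those alleles would get too little credit. You could propagate mediocre plants, or blame differing marker effects for a loss that the model introduced.

Simplify first, because fixed structure terms can degrade ranking within an unrepresented population. That includes principal components, whose rarer failures can be large. It isn't a universal finding, so verify it on your roots. Fit an intercept plus the genomic term, covering dune and training plants, with source differences left in the phenotypes. Compare models on your whole-source holdouts, since random splits can hide the gap, and watch the worst source as well as the average. Move on to population-dependent marker effects only if fit improves strongly, for instance by BIC, and those holdouts agree.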